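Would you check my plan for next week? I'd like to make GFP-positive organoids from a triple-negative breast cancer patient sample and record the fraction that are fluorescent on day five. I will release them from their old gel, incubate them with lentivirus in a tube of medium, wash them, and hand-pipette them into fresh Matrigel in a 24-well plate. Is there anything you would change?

I would keep it as it is. Labeling of these organoids collapses when the vector has to reach them through set Matrigel, and that is when you would embed in a 1:1 mixture with alginate microgels. Yours will meet the vector in a tube, before any gel surrounds them. Matrigel does not prevent the reporter from being expressed afterward, so the mixture offers you no labeling advantage. Transduce in suspension, wash, seed in pure Matrigel, and count green organoids against the total on day five.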